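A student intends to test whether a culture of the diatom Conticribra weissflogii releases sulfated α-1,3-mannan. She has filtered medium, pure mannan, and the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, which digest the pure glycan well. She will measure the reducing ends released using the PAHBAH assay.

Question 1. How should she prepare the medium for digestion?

She should enrich the mannan by anion exchange. That means washing off other anionic glycans at 0.5–1.2 M NaCl, collecting the 1.35–2.5 M fraction and desalting it, at a cost of about a fifth of the mannan.

Question 2. Why not simply digest the medium as it is?

The enzymes can be inactive on unpurified medium yet work after enrichment, although the evidence is only anecdotal. Inhibition by other sulfated glycans and too little substrate are both candidate explanations. A narrow salt window covers either, because it purifies as it concentrates.

Question 3. What would let her trust a negative?

She needs two checks. First, she adds the same measurable amount of pure mannan, near her target level, to sample and buffer, and digests these beside unspiked and heat-inactivated controls. A smaller gain in the sample means interference. Second, a mannan dilution series must show that her target is detectable, allowing for enrichment and losses. If both pass, she reports "not detected" with the limit. Otherwise she calls it inconclusive, enriches further and repeats.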